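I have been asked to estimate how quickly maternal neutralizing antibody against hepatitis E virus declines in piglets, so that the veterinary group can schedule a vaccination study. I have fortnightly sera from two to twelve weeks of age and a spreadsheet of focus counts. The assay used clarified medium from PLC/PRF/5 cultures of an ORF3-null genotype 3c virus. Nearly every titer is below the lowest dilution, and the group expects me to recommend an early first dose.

Before fitting anything, I need to know whether this assay could detect the antibodies. It is easy to read ORF3-null as meaning naked, but PLC/PRF/5 cells release that mutant about as freely as wild type, with a membrane still around it. Piglets rich in anti-capsid antibody could give exactly these flat results. I might then recommend vaccinating while maternal antibody can still interfere. No correction factor will rescue the spreadsheet, so the sera need retesting.

First, I will mix one part 10% (w/v) aqueous sodium deoxycholate with nine parts clarified stock and leave it at 37°C for 2 hours, beside an aliquot given water. I will collect the virus above a 50 kDa polyethersulfone membrane by spinning for 10 minutes at about 3,300 × g. Blank medium goes through the same process and onto cells, and any toxicity means more buffer exchanges.

Next, I will retitrate by focus count and try known positive and negative sera on both aliquots. Graded neutralization only after detergent would indicate shielding. Foci scattered throughout the positive series would suggest leftover envelope. The evidence for this behavior rests on one strain and few sera, so I also want a physical check. After 4 hours at 255,000 × g and 4°C on 10–60% iodixanol, the treated RNA peak should lie at a clearly higher density than the mock peak.

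Then I can pilot roughly 100 focus-forming units against fourfold serum dilutions for 1 hour at 37°C and determine reciprocal 50% titers. For each piglet, I will fit log2 titer against age over the declining phase, treating values below the assay limit as censored. The half-life is −1 divided by the slope.

My recommendation will describe the decay of anti-capsid activity. These titers cannot tell the group how long piglets are protected against circulating enveloped virus.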